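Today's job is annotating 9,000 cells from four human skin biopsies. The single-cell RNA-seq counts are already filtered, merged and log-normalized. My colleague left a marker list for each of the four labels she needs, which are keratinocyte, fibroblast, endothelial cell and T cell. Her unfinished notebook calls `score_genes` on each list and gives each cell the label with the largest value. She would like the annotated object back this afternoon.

Before finishing her code, I should consider when taking the largest value goes wrong. Binned controls fit very highly expressed markers badly, which moves each list's scores up or down by a different amount. That matters among related states, such as naive and memory B cells, where every cell expresses much of every list and the true differences are small enough for an offset to overturn. For that task I would use Adjusted Neighborhood Scoring.

Her four labels, however, are separate lineages. A keratinocyte expresses its keratins strongly and has almost no T cell or endothelial marker transcripts. The correct list should lead by far more than any offset, so the close contest that causes the trouble is missing.

I'll keep her approach. I'll run `score_genes` for the four lists on the merged object, take the maximum in each cell, and plot the scores by cluster as I would for any annotation. Once I have seen that each lineage's score leads in its own clusters, she can have the object.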